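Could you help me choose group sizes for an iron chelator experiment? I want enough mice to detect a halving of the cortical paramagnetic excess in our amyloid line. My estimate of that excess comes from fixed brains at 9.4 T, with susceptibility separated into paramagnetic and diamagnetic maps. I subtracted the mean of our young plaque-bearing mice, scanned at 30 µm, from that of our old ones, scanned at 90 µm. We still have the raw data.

Your old mice had voxels three times as wide. In fixed amyloid cortex, that coarsening makes DECOMPOSE-QSM return higher paramagnetic susceptibility and lower diamagnetic magnitude, rather than shrinking both. Your apparent iron excess may therefore be inflated, leaving the experiment underpowered.

Crop the young brains' k-space to 90 µm, preserving the field of view. Redo unwrapping, background removal, per-echo inversion and decomposition with unchanged physical kernel sizes, since averaging maps misses reconstruction bias. Calculate group sizes from the matched difference and variance, then scan both treatment arms at that resolution.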